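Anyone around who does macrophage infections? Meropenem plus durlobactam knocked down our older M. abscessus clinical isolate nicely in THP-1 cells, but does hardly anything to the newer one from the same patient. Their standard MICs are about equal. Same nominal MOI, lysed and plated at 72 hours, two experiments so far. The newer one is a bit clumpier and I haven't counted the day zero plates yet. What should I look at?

Count the day zero plates first. My best bet is that the clumpier isolate gave you a different infection despite the same nominal MOI. OD estimates CFU poorly for clumpy cultures, and aggregates deliver large loads to individual cells, kill them and grow outside. Express each isolate's result as log change from its own day zero and against its own untreated 72 hour control. If the newer one barely grows untreated, there may simply be less for β-lactams to act on.

For the repeat, pass both suspensions through a 26 or 27 gauge needle 10 to 15 times, then settle or use a 5 µm filter. Check microscopically and plate the inoculum. Titred frozen single-cell aliquots make this much more reproducible. Infect at an MOI of about 1 for 3 hours, wash three times, and use amikacin at around 250 mg/L for an hour, provided both isolates are susceptible. Replace the drugs daily because meropenem decays at 37 °C. Sample at 0, 24, 48 and 72 hours, dispersing lysates thoroughly, since breaking up a clump changes CFU and partial killing within one doesn't.

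Next, look at colony morphology and the monolayers. A smooth to rough switch is common in chronic infection and would explain the clumping, with more cording and macrophage death. Check LDH release or cell counts and plate washed pellets from the supernatants too. Losing untreated cells during washing lowers the control CFU and can hide a drug effect.

If uptake and cell survival match and the gap persists, suspect tolerance, which an MIC won't detect. Run a broth time-kill on both isolates at the same concentrations, ideally also in your culture medium. Slower killing there points to the bacterium itself, whereas equal killing suggests its intracellular state or location. Also compare the pair by durlobactam agar dilution, looking for a repeatable rise of fourfold or more, because acquired resistance, notably from PonA1 loss, can leave broth MICs almost unchanged. Whether that affects the combination or killing in macrophages is uncertain, so include plates with both drugs. Once the gap holds over three independent experiments, sequence the pair to confirm that they're related and look for changes, including at the glycopeptidolipid locus and ponA1.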